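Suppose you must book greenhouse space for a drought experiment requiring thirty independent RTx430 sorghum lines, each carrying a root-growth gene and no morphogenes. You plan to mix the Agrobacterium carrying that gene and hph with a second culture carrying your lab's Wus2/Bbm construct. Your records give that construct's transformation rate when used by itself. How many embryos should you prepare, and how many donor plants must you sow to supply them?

A quick division of thirty by the recorded rate could leave you with a booked greenhouse and nothing to put in it. That rate describes cells receiving the morphogenes themselves. You need the construct to act as a helper for cells receiving only the trait, and a vector can do the first job yet fail at the second. Limited evidence shows this for Axig1-driven Wus2. Too little WUS for the neighbouring cells is one possible explanation, but the cause is unsettled.

So get the right rate first. Split one embryo batch between your construct and pGL190, a working helper with PLTP driving Wus2 and Bbm. Pair both with the same trait culture, and include every culture alone as a control.

Use thymidine-auxotrophic LBA4404 carrying an accessory virulence plasmid, at OD550 0.7 with 200 µM acetosyringone and 0.005% Silwet. Mix trait and helper nine to one. Infect 1.5–2 mm immature embryos for five minutes, give them seven dark days of co-cultivation at 24°C, and rest them for another seven. Mature on 20 mg/L hygromycin, then root without it.

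Now, what do you count? Early fluorescence shows only delivery. Test plants by PCR for trait, marker and Bbm, removing escapes and carriers. Expect carriers to claim a third to a half of the trait-positive plants. Then resolve plants sharing an embryo by adaptor-ligation PCR, alongside a wild-type control.

Your rate is independent, morphogene-free events divided by embryos infected. With pGL190 and a reporter, expect about one in ten, which would mean roughly 300 embryos. Your trait may differ and batches vary, so use your own early figures. Divide the embryos needed by usable embryos per donor to get your sowing number.

If your construct equals pGL190, keep it. If only pGL190 delivers, switch. If both fail, check delivery, selection, embryos and trait. Book the greenhouse once you have a measured rate for the mixture you will use.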